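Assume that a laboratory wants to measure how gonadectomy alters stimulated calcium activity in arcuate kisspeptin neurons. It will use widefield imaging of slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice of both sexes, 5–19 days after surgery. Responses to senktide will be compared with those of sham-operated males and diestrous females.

**What will the groups look like under equal illumination, and why does it matter?**

Gonadectomized slices will have severalfold higher resting fluorescence, although indicator protein appears similar and baseline events occur no more often. Their senktide responses are also stronger, so light chosen for controls could drive them into saturation.

**Does the brighter baseline demonstrate more resting calcium?**

It does not. That is a candidate explanation, and testing it takes a calibrated ratiometric or lifetime measurement. The imaging setup is the same whatever the cause.

**How should the laboratory proceed?**

It should pilot two or three mice per group at a common setting, comparing background-subtracted resting signals and checking for clipping under the strongest stimulus. Unless one setting keeps bright responses on scale and dim tissue well above noise, it should match baseline histograms by changing only the illumination. The 90th percentile belongs below 20,000 of 65,535 counts. It should then track power and bleaching, reserve a common nonsaturating setting for any brightness comparison, and quantify events as (F − F0)/F0, with F0 measured at rest.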